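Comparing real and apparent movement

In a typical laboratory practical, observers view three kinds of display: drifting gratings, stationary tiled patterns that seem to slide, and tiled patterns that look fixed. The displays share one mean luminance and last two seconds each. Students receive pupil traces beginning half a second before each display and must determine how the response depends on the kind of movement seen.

The scoring window should cover the complete display period. Although the first second is often rejected as light reflex, category differences can emerge roughly 350-500 ms in. Illusory movement may bring a passing constriction, of which a late window captures only the rebound.

Begin by subtracting the predisplay mean from each trace and averaging from zero to two seconds. Then regress diameter on time between about 400 and 650 ms, and compare slopes within observers. A downward slope distinguishes a real dip from an absent response, although both can average to zero. Present the traces alongside both measures.

Support for these times is narrow, and a display brighter than its preceding screen may extend the reflex. Pilot recordings should confirm where the curves separate.

An early difference establishes only that the stimuli act differently. To argue for perception, match the sliding and fixed tiles in colour, shape, contrast and spatial frequency. Afterwards, collect motion ratings and compare observers who disagree about the same pattern, checking that their gaze was similarly steady.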